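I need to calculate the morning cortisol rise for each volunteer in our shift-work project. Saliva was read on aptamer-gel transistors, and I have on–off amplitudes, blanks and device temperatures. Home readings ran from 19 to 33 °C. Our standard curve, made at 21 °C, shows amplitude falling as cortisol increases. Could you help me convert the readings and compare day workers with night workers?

An aptamer's transistor response can vanish or change sign with temperature despite continued binding, apparently because its refolding changes. Your 21 °C curve could therefore turn a cortisol rise into a fall.

Before comparing workers, titrate replicate gels and nonspecific DNA controls at 19, 21, 25, 30 and 33 °C. Subtract each temperature's blank, keep the sign, and add temperatures near any reversal. Convert readings using the curve for their temperature, and mark those near a null as unmeasurable. Evidence for reversal is limited, so these titrations will show whether your aptamer does it.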